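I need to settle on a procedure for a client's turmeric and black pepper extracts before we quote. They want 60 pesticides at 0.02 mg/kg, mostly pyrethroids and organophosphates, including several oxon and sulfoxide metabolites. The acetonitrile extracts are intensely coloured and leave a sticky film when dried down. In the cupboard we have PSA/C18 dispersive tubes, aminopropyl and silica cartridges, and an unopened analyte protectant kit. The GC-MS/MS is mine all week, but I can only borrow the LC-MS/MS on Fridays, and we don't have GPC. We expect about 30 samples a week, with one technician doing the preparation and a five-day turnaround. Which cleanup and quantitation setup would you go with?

I'd use acetonitrile extraction with aminopropyl cleanup, then split the extract between GC for pyrethroids and stable organophosphates, and LC for oxons, sulfoxides and polar organophosphates.

1. Soak 2 g in 10 mL water for 30 minutes, then extract with 10 mL acetonitrile and citrate QuEChERS salts.

2. Freeze the extract overnight, decant cold and treat with PSA/C18 to reduce the oil load.

3. Pass 2 mL through a conditioned 500 mg aminopropyl cartridge, starting with about 10 mL of 3:1 acetonitrile/toluene for elution. Concentrate without drying and exchange into 2 mL acetonitrile. Your limit corresponds to 4 ng/mL.

4. Add protectants to all GC vials. Dilute the LC portion fivefold if sensitivity allows.

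5. Calibrate in each spice separately, from 1 to 50 ng/mL, and use standard addition for results near the limit.

Before quoting, run five spikes per spice at 0.02 mg/kg, aiming for 70 to 120% recovery and RSDs within 20%. Try dispersive cleanup alone alongside, since it saves your technician hours if it passes. Reserve silica for troublesome pyrethroids, because it can retain the polar metabolites. Much of the piperine will survive, so budget for frequent liner changes. If you move paraoxon-methyl or fenchlorphos oxon to GC, check them with and without protectant, since it may suppress their response in spice extracts.

Quote five working days with a Wednesday morning sample cutoff to catch Friday's LC run. If the client can't meet that, subcontract the LC portion.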